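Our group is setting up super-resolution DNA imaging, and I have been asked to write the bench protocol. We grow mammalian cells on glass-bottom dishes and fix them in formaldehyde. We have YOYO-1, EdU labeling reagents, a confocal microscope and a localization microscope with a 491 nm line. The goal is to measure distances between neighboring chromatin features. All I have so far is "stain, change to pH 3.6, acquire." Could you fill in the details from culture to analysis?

The step to rewrite is "change to pH 3.6." Done all at once, it can shrink fixed nuclei by around 40% in volume within ten minutes, even in nearly salt-free water. It also gives high background, sparse localizations and rapid bleaching. Taking hours to get there causes far less distortion.

1. Pulse the living cells with EdU for about 12 minutes. Fix, permeabilize, treat with RNase and couple a far-red dye to the EdU.
2. Incubate with about 12 nM YOYO-1 for 45–60 minutes so that it reaches the middle of each nucleus, then wash.
3. Collect 3D confocal stacks in PBS and save the stage positions.
4. Make up PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose immediately before use, add it and seal the dish. It consumes oxygen and gradually generates gluconic acid. Stored mixture has already acidified, and pyranose oxidase will not lower the pH.
5. Monitor a second dish prepared identically. The pH should pass 4 at about three hours and level off near 3.7 by five.
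6. Restack the saved nuclei. Compare their volumes, focus counts and nearest-neighbor distances between EdU focus centroids. Expect to detect about a tenth fewer foci, which lengthens those distances, so a small rise does not prove swelling.
7. Acquire at 1–2 kW/cm² when fluorescence is roughly 20% of its starting value and single flashes stand apart.

If a dish does receive acid directly and has no paired stacks, estimate its imaged nuclear volume as 0.6 × V, with V the volume in PBS. Density for N localizations is then N/(0.6 × V). State which volume you used, and never apply this factor to slowly acidified dishes.

That factor has thin support, from one human line, so your own check matters. Confocal agreement still cannot guarantee the finest structure.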